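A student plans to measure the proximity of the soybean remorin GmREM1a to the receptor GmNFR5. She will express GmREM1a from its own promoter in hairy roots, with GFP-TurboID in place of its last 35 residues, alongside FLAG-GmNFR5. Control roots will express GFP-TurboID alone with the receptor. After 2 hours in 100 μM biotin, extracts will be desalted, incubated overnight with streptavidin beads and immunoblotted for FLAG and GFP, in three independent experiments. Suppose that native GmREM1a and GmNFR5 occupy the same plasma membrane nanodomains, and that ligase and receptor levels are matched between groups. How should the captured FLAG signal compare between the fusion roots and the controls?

The expectation is that a remorin sharing nanodomains with GmNFR5 will label it more strongly than free ligase does. Suppose instead that no enrichment appears, although expression is matched and the GFP blot shows that both ligases biotinylate themselves and are captured. Those checks establish abundance and activity, but say nothing about where the fusion sits in the cell.

That points back to the construct. Remorins have no transmembrane segment. They attach to the inner face of the plasma membrane through a short C-terminal anchor, roughly the last 30 to 35 residues, which binds lipids and often carries an S-acylated cysteine. This design replaces precisely that region, so mislocalization is the expected outcome. The native promoter cannot restore targeting, and because TurboID labels within roughly 10 nm, a cytosolic fusion will reach the receptor's cytoplasmic domain mainly through chance encounters, as the control does.

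The remaining coiled coil could rescue some targeting by oligomerizing with endogenous remorins or binding the receptor directly. To give clear enrichment, however, this would have to hold enough fusion beside the receptor to exceed two hours of background labelling by the soluble pool. Some residual recruitment is possible, but anchorless remorins are generally largely soluble.

The captured FLAG signal should therefore be about the same in fusion and control roots, at background level, with at most a slight increase. This would be a false negative, since the native proteins are neighbours. The student should place GFP-TurboID at the N-terminus of full-length GmREM1a, leave the C-terminus intact and confirm membrane localization by GFP imaging before labelling. That construct should give enrichment, ideally judged against a membrane-anchored ligase outside these nanodomains as well as the soluble control.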